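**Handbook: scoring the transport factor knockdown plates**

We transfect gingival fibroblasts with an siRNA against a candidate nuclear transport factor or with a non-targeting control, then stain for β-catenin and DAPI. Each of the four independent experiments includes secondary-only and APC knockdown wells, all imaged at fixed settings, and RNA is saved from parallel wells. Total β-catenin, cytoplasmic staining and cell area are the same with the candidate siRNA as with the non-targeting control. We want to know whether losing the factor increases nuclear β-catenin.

Compare mean nuclear intensity in the usual way. That readout misleads when a treatment raises β-catenin throughout the cell. TGFβ can do this in fibroblasts, lifting even the nuclear and dephosphorylated pools without activating Wnt transcription, and such cases need a per-cell nuclear:cytoplasmic ratio. Here, total and cytoplasmic levels are unchanged, so dividing by the cytoplasm would only rescale both groups alike.

1. Outline nuclei on DAPI. Drawing them on the β-catenin channel would favour bright nuclei and bias the measurement.
2. Exclude overlapping, dividing and out-of-focus nuclei by the same rules in every well, because their outlines do not capture a single nuclear compartment reliably.
3. Measure nuclear background in each experiment's secondary-only cells. This accounts for autofluorescence and nonspecific binding of the secondary antibody.
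4. For each cell, calculate **corrected intensity = nuclear mean − nuclear background**. Leaving background in would shrink any fold change.
5. Check that APC knockdown brightens the nuclei. If this positive control fails, a negative result for the candidate tells you little.
6. Summarise each condition within each experiment, then compare candidate with non-targeting siRNA, paired by experiment. Cells from one transfection are not independent replicates, so you have four pairs.
7. Report the nuclear difference and its uncertainty beside the unchanged total and cytoplasmic levels, so readers can see that any gain is specific to the nucleus.

A consistent increase answers the question: losing the factor raises nuclear β-catenin. Labs have had mixed results on how closely staining follows Wnt transcription, so if you go on to claim pathway activation, check AXIN2 in the saved RNA first.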